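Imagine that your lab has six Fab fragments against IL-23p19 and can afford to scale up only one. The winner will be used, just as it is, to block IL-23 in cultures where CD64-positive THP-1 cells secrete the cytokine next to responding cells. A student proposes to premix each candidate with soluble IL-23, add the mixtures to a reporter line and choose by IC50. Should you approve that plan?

Some of you will hesitate over those THP-1 cells, and it is a good instinct. With whole antibodies, a premix can conceal a large difference. Take an anti-IL-23 IgG1 and silence its Fc with LALA mutations. Against soluble cytokine, nothing changes. Put CD64-positive THP-1 producers in the well, though, and the wild type is roughly ten times as potent as the mutant. If we were choosing between those formats, I would ask for matched titrations in both settings.

But what does that difference require? It requires an Fc that can engage Fcγ receptors. Now look at our candidates. A Fab has no Fc, so none of the six can have that advantage over another. Nor will the winner acquire one later, since it goes into the cultures as a Fab. Building wild-type and silenced IgGs would answer a question about molecules this lab never intends to use.

So tell the student to go ahead. Run full dilution curves against a fixed dose of IL-23, rank the six by IC50, and scale up the best Fab.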